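Does a specific label stay specific when the setting changes?

An antibody giving one clean Sigma-1 receptor band on denaturing blots can give an additional band, of unknown origin, on native blots. It persists without the receptor, and counting it exaggerates receptor assemblies.

CD33 marks myeloid commitment in marrow, yet appears broadly on fetal liver stem and progenitor cells, exaggerating commitment there. These cases share a pattern, if not a mechanism: the label has outrun its validation.

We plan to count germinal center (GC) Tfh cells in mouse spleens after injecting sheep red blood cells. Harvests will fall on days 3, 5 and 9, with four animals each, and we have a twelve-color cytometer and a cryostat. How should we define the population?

Any definition borrowed from mature responses may capture additional cells in young ones.

- **Label:** PD-1^hi CXCR5^hi staining matches the antibody or CD33.
- **New setting:** the earliest spleens match native blots or fetal liver.
- **Suspected error:** early GC-Tfh counts will be inflated.

In influenza-draining nodes, this phenotype can precede GCs, with intermediate Bcl6 that is far below the gate's later level. Laboratories disagree, and spleen needs its own check. At each harvest, section part of the organ for GL7+ IgD-negative areas. Use the rest to count GC B cells and measure Bcl6 intensity within unchanging gates. Require both existing GCs and Bcl6 clearly above that of intermediate PD-1+ CXCR5+ cells.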